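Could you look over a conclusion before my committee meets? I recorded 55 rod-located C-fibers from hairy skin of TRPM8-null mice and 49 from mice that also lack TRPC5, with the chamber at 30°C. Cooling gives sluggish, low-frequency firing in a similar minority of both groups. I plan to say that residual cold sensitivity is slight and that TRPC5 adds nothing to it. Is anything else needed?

Your conclusion covers only the common fibers. With about 50 units, an unseen class could still be 3/50, or 6%, of the population, even if it is mechanosensitive. Your genotypes could differ in just such rare, vigorous responders.

Hunt for them with ice in both lines and wild types. Warm the chamber to 33–35°C, as 30°C may mask them, and speed up the flow. Use filaments with C-fiber activity and one to five mechanical fields, with gain sufficient for small spikes. Glide a 1 cm³ cube just above the corium without contact. Wherever brisk firing starts promptly and stops on withdrawal, ring the spot, confirm one unit, rewarm, cool to about 7°C over 60 seconds and test mechanosensitivity.

Screen at least 100 filaments per knockout, reporting positives over all tested. Compare spike counts, peak rates, thresholds and adaptation separately by search, adding rod-found units at the same baseline. Only rod-found units belong in your percentage of responders. Hits will be few, so any difference needs matched effort and pharmacological confirmation.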